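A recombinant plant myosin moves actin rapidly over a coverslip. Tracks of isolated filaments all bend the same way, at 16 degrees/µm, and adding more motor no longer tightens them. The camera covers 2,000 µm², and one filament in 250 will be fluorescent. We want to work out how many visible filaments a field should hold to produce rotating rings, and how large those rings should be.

A filament turning κ degrees/µm completes a circle in 360/κ µm. Dividing by π gives a diameter of 115/κ µm, here about 7 µm. This is a rough lower estimate of ring size.

Shared rings require collisions, so density must be high enough for collective motion, which begins around 5–20 filaments/µm² for straight-gliding actin.

Collisions alone would suggest that more is better. However, perfusion aligns filaments into streams, which they must leave to close into rings. Crowding apparently stabilises these streams. A few times the onset density therefore gives fewer, later rings, although the surface is not saturated, and waiting only partly compensates.

Together, these constraints favour a density near onset, about 15 filaments/µm². Since density equals labelled count/(area × labelled fraction), the target count is 15 × 2,000 × 0.004 = 120.

Bind actin without ATP, wash, count, add ATP and score rings after ten minutes. The value 15 is empirical, comes mainly from one motor and has no established lower limit. Reduce it if streams persist, and raise it if filaments only circle independently.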